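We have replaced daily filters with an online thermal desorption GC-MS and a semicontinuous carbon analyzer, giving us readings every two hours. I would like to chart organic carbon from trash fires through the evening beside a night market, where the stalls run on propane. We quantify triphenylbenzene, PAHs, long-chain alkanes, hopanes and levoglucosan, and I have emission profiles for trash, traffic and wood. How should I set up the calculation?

The usual approach fits those three profiles and trusts triphenylbenzene to pin down trash, but shared PAHs pull on that estimate too, whatever the instrument. Propane burners can supply considerable PAHs with little carbon, so dinner service could masquerade as extra trash burning.

Include an LPG profile, or natural gas as its surrogate, in every interval's base mass balance. Then refit without it and compare the evening curves, since the effect's size is uncertain here. Trash can rise substantially and unexplained carbon fall while R² and χ² barely respond.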